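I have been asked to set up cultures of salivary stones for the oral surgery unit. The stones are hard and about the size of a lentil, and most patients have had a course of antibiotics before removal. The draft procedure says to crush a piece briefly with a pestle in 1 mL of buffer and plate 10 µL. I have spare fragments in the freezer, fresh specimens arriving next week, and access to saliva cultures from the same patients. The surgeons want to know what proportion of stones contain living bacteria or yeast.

My plate will see only a hundredth of the suspension. If antibiotics have left few survivors and the pestle leaves them inside chips, I could record a colonized stone as negative. The crushing step therefore helps decide the proportion I report.

With kidney stones, one short bead-beating cycle seems to free more organisms than it kills, and a quick hand grind may miss something like a quarter of the positives. That evidence is thin and may not carry over to salivary stones, so I will start with beating and check it.

1. I will use the spares to find the shortest run that makes a slurry, starting at 15 seconds and about 8,000 rpm.
2. I will weigh each fragment into a reinforced tube with metal beads and 1 mL of sterile 30% glycerol in phosphate-buffered saline, then beat it once. A tube without stone will be my blank.
3. I will plate 10 µL each on blood and MacConkey agar and incubate at 37°C in 5% carbon dioxide for 48–72 hours.
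4. I will identify even single colonies and multiply counts by 100 to get colony-forming units per mL.

For the check, I will split stones into pieces of matched mass and randomly assign them to beating or grinding in equal volumes. If b of n stones grow only after beating and c only after grinding, the gain is (b − c)/n. I will use the exact McNemar test, whose two-sided P value is 2 × 0.5^b when c is zero. Overall agreement could hide misses that all run one way.

For each disagreement, I will ask whether the heavier piece won, and compare the isolate with the blank and the saliva, remembering that saliva can also contaminate a stone's surface. My report must say that these plates miss anaerobes and some fastidious organisms, which is a real limit in the mouth.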